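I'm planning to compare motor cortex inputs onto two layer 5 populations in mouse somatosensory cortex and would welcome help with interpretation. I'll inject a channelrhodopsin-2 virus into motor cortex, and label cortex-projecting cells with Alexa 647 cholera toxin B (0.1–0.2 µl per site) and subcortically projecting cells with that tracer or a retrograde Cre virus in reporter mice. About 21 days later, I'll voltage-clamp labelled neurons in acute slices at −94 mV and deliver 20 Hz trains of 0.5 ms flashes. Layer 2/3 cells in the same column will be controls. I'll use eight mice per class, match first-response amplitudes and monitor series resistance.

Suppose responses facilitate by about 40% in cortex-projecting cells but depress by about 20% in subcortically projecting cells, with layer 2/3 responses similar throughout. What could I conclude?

A labelled neuron takes up cholera toxin B at its terminals, transports it to the soma and holds it largely in vesicles for three weeks. The B subunit lacks the catalytic activity that raises cAMP. Short-term dynamics are also set mainly by the motor cortex boutons, which in the recorded column generally contact a labelled cell without themselves being its source of tracer. To turn depression into 40% facilitation, stored tracer would need to alter release substantially, which is unlikely. Tracer-labelled cells occur in both classes, so depression in the tracer-labelled subcortical group would effectively dismiss this explanation.

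During recording, each bouton experiences a flash every 50 ms. Incomplete channelrhodopsin recovery and direct terminal illumination can distort release, usually towards depression, and expression varies between mice. This would need to differ systematically between groups to reverse the response pattern. Similar layer 2/3 responses argue against that, provided amplitude matching does not require very different light intensities between classes.

Meanwhile, the recorded cell sits at −94 mV, where NMDA receptors are largely blocked and, with a typical low-chloride internal solution, inhibition has little driving force. Imperfect dendritic clamp could modify the percentages, but is unlikely to produce opposite trends with modest, matched currents and stable series resistance.

The supported conclusion is that motor cortex input has target-specific short-term dynamics at 20 Hz under these conditions, facilitating onto cortex-projecting cells and depressing onto subcortically projecting cells. Lower initial release probability onto the former is a plausible, unproven mechanism. Sustained activity should relatively favour the cortex-projecting population, although matched amplitudes cannot establish which receives stronger input.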